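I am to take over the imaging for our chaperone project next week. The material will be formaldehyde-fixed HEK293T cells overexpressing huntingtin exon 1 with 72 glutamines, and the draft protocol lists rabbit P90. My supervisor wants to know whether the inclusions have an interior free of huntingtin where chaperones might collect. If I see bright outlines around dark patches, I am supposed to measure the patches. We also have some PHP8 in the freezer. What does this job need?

The thing I notice is that P90 alone would define the "free" interior. In exactly this system, P90 draws rings around inclusions that the mouse antibody PHP9 fills. I could measure those patches very precisely and be measuring places that contain huntingtin. I couldn't call them closed to antibodies either, given that PHP9 gets in.

So I need both antibodies on the same inclusions. Could the PHP8 save me an order? It recognizes the same proline repeats as PHP9, but at 72 glutamines it stains inclusions only faintly in these cells, and a faint channel would settle nothing. I also can't switch entirely to PHP9, which is poor for diffuse protein and looks as though it misses some inclusions.

I'll grow untransfected cells in parallel for background. Everything gets 10 minutes in 3.7% formaldehyde, no epitope retrieval, and then an hour in blocking solution made of 1% bovine serum albumin, 5% donkey serum and 0.1% Triton X-100. The primaries go on together overnight at 4 °C, with PHP9 at 3–4 μg/ml and P90 at 0.5 μg/ml. Next morning I'll wash and give the coverslips 2 hours at room temperature in anti-mouse and anti-rabbit secondaries at 1:400, in separate colors. On the confocal I'll find each inclusion's midplane and collect both channels there.

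I want my interpretation fixed beforehand. If PHP9 fills the outlines, I'll tell my supervisor that the dark patch depends on the antibody and that the core holds accessible huntingtin. I can't say why the antibodies disagree, and that conclusion doesn't require me to. If both give solid spots, either will do for imaging. If both give outlines, or PHP9 is dim, I'll say nothing about the core and try another clone or epitope retrieval.

I'll order PHP9 today and hold off measuring patches until I have the overlay.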